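Receptor currents persist in many mouse interneurons from which Htr3A-Cre should have deleted an NMDA receptor gene. Nobody knows why, and waiting doesn't help. Averaging all the labelled cells mixes affected with unaffected ones, so the deletion seems weaker than it is.

Another driver, TgHoxa3-Cre, leaves out the rear of a hindbrain segment that it is said to cover. Neurons arising there go unmarked, and their true origin can be wrongly dismissed. Both tools reach fewer cells than their users suppose.

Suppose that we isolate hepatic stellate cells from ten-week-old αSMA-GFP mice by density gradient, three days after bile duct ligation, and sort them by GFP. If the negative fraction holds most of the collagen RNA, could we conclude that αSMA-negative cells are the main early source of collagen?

This inference needs complete labelling, because anything that unmarked members do is credited to outsiders.

| Part | Interneurons | Hindbrain | Liver |
|---|---|---|---|
| Tool | Htr3A-Cre | TgHoxa3-Cre | αSMA-GFP |
| Missed cells | Those keeping currents | Those born at the rear | Possibly dark αSMA-positive cells |
| Error | Effect diluted | Origin dismissed | Myofibroblast share understated |

The collagen could thus come from myofibroblasts after all. Unlike the interneuron problem, this one may ease with time. In infarcted heart, GFP finds only about a fifth of αSMA-positive cells at day 4, despite nearly 90% purity, but over 90% at day 10. Lag is the likely reason.

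Liver needs its own test. Stain day 3 cells for both GFP and αSMA, and count how many dark cells contain the protein. If that exceeds about 10%, don't treat them as αSMA-negative. Fix and sort on the protein, after piloting RNA recovery, or validate a later harvest.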